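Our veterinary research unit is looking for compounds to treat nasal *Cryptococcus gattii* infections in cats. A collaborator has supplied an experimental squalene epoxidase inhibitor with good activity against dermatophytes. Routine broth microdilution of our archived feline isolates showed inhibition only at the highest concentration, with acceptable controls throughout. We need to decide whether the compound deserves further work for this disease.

**Following up weak activity from a lipid synthesis inhibitor**

Compare air with 5% CO2 before rejecting the compound. Infected tissue holds over a hundred times as much CO2 as room air. In the related *C. neoformans*, this alters membranes and can make an apparently inactive compound inhibitory. Routine controls cannot detect that discrepancy. The effect is not universal among fungi, so these steps check whether it applies to our isolates.

1. Make up RPMI 1640 containing 165 mM MOPS at pH 7. The buffer resists acidification by CO2. Leave out serum and Tween 80, whose lipids can obscure membrane effects.
2. Lay out two identical plates with doubling concentrations from 0.125 to 64 µg/mL, as solubility allows. Include untreated wells to judge growth, and fluconazole as a comparator for the CO2 response.
3. Use a single suspension per isolate for both plates, giving 1,000 cells/mL in a final 200 µL. Separate suspensions would introduce inoculum differences.
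4. Apply gas-permeable membranes, because airtight film would defeat the comparison.
5. Place one plate in air and its partner in 5% CO2 for 72 hours. Set both incubators to 35°C, since leaving one at 37°C would confound gas with heat.
6. Verify the pH and look for solid growth in untreated wells. An isolate slowed by CO2 alone can seem falsely sensitive.
7. Record the lowest concentration with no visible growth (the MIC), judging each plate against its own controls.
8. Calculate shift = MIC in air / MIC in CO2 for each isolate. If nothing inhibits in air, the ratio is a lower bound. Require at least fourfold on repetition to exclude dilution noise.
9. Continue if potency in CO2 approaches that against the susceptible dermatophytes. Lower the priority if it is poor in both atmospheres.
10. File both MICs with their conditions as research results. They do not establish efficacy in cats, and diagnostic reports still require standard incubation.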